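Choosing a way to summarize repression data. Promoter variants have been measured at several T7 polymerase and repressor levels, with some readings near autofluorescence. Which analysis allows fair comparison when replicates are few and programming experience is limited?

I'd use log fold repression, calculated against a matched unrepressed control for each variant at each polymerase level, and show the absolute on and off expression alongside it. Ratios alone can mislead because weak promoters hit background sooner and so appear less repressible. All of this can be done in a spreadsheet.

Subtract the medium blank from fluorescence and OD, divide fluorescence by OD, then subtract the same quantity for a reporter-free strain at a similar density. Average technical wells first. Within each biological replicate, take log2 of unrepressed over repressed, then average those logs and convert back to get the geometric mean fold repression. With only three or so replicates, plot every point and emphasize effect sizes over significance tests.

Set a detection limit for the corrected readings at about three standard deviations of the reporter-free controls. When a repressed value falls below it, use the limit as the denominator and report a lower bound. For example, an unrepressed signal of 2,000 with a limit of 50 gives "at least 40-fold". Don't drop these readings, average the bounds as exact values, or rank variants by them. If the unrepressed signal is also near background, mark repression as not measurable.

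For the main figure, plot expression on a log axis against repressor level, with one panel per polymerase level and the detection limit shaded. For a single ranking, choose in advance one condition where most variants are measurable, and check whether the order holds elsewhere. Strong promoters can also look less repressible, because T7 promoters keep a leak that extra repressor doesn't remove. It scales roughly with core promoter strength times polymerase level, even after unrepressed output saturates, so compare operators on the same core at the same polymerase level. That scaling is empirical, so check it by plotting each variant's corrected lower plateau against polymerase level, expecting a line through the origin.

If you have six to eight repressor levels covering both plateaus, a Hill fit in Prism or Excel Solver adds a useful half-repression point. Give each curve its own lower plateau. If many important readings are below the limit, censored regression is worth a statistician's help, though remeasuring with a more sensitive reporter may tell you more. Include one reference promoter on every plate, and flag conditions with poor growth, since high T7 expression can distort comparisons through burden.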